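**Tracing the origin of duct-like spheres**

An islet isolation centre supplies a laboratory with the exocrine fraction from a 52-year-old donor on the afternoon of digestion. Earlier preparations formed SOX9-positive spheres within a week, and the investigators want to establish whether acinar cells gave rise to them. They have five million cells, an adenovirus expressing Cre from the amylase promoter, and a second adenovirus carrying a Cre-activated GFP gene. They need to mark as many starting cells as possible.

Expose the fresh clusters to both vectors overnight at 4°C, using 100 infectious units of each per cell in serum-free medium. Then wash, restore serum and culture at 37°C for about five days before reading GFP. Low temperature preserves the acinar state without preventing transduction, so the amylase promoter can still drive Cre upon rewarming. A conventional warm night marks fewer cells because the promoter declines during delivery. Expect up to roughly 30% labelling. Supporting evidence is slim, particularly for spheres, so compare both temperatures using this donor's cells.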